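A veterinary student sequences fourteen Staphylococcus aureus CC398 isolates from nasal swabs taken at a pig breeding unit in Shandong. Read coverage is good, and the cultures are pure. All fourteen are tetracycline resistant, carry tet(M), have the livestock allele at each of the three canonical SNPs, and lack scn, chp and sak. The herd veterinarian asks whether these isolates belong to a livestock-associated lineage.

Question 1. What would a hasty verdict of "Chinese isolates, so the assay is inconclusive" get wrong?

It would discard a valid identification. The assay misses some animal-adapted isolates by calling them human, but that weakness does not undermine a livestock call.

Question 2. When would more work be needed?

It would be needed if the pigs had yielded human alleles. A separate Chinese animal lineage, which includes pig MRSA, lies outside the classic livestock clade and types that way. Recognising it takes a recombination-masked core-genome tree containing regional animal genomes, backed by missing immune evasion genes and farm markers such as tet(L) rather than tet(M).

Question 3. What should the student report, and why?

All fourteen isolates have the livestock alleles, so the student should report classic livestock-associated CC398 in the usual way. That lineage also occurs in China, and both tet(M) and the absent immune evasion genes agree with the call. No regional tree is needed to answer the veterinarian's question.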